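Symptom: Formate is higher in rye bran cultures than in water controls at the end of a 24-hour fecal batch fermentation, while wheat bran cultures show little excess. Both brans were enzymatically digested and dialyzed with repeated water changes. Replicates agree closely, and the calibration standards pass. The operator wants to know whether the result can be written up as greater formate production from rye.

Digests can retain acids despite extensive dialysis, so formate that ends above the control may have started higher still and declined. Close replicates cannot exclude this, because carryover can be reproducible. Its extent is poorly documented and must be measured for each bran.

Repeat the run, sampling every vessel immediately after inoculation. Centrifuge promptly and freeze the supernatants for assay. Subtract each vessel's starting concentration from its final one, and then subtract the control's change. Without starting values, report only endpoint concentrations and state that production cannot be separated from carryover.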